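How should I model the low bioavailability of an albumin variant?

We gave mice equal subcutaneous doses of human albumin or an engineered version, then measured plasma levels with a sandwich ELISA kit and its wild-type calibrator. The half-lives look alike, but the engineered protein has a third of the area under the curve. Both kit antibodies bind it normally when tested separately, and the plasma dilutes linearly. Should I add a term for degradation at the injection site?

That term could turn a calibration error into an absorption mechanism. A sandwich assay can respond severalfold differently to related proteins, possibly because capture changes a distant detection site. Separate binding tests never examine captured protein, and a constant bias preserves both linearity and half-life while rescaling the area.

Quantify each purified dosing stock by A280, dilute both into blank mouse plasma, and fit a four-parameter logistic curve for each on one plate. Reassay each group against the protein it received. Recalculate exposure, and model only whatever gap remains.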